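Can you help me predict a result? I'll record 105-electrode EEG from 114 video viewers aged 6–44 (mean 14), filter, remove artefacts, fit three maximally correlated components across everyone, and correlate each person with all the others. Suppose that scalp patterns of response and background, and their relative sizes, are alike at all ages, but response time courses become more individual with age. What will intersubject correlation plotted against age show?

Correlated component analysis was built for fairly uniform groups of adult viewers, and it relies on one set of electrode weights suiting everyone. With a mean age of 14, your fit will be dominated by children, so it could capture adults poorly and manufacture a decline. That would require response or background scalp patterns to differ appreciably with age, however, and you have stipulated that they don't. The weights that suit children therefore suit adults too.

Comparing correlations also relies on similar response strength relative to background, since a weaker response lowers correlation even when its time course is unchanged. Your assumptions cover that as well.

Finally, each person is compared with a mostly young pool. If adults converged on their own shared time course, they could score low merely for being a minority. In your scenario they become more individual, so they match both children and each other less well.

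You should see intersubject correlation fall with age, highest in the youngest viewers and lowest in the adults, with fewer points defining the older end. The slope will probably be shallower than with age-matched comparisons, because everyone shares the same reference pool, and it needn't be linear. Under your assumptions, the decline reflects increasingly individual responses.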